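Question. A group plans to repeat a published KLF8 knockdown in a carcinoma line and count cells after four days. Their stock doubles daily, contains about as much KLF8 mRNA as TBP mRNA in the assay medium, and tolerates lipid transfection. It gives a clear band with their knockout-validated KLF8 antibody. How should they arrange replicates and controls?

Model answer. Borrowing a model from a paper can make replication futile if the target is scarcely there, because relative measurements disguise a negligible baseline. This is the difficulty with untreated A549, where KLF8 mRNA is nearly absent despite a reported knockdown. It requires a lack of target, however, and this stock has KLF8 at the level of a housekeeping transcript, with verified protein. Adequate expression, the condition for starting, is already met.

They should proceed normally, with at least three transfections on separate days, each including two independent siRNAs and a non-targeting control. Average the wells within each transfection and treat days as replicates. Confirm protein loss, look for agreement between siRNAs, and test rescue with an siRNA-resistant construct.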